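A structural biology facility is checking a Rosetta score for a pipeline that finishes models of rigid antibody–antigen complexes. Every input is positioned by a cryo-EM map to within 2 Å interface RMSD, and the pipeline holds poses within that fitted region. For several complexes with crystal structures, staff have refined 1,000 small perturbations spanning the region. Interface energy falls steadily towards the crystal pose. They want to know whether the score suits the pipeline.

Start from how a docking plot arises. Refinement draws a pose into a funnel from roughly 3–4 Å away. If an independent start lands in that catchment with probability p, the chance that N starts all miss it is (1 − p)^N, or approximately exp(−Np).

Across two whole protein surfaces, p can be so small that 100,000 starts miss a funnel deeper than the native. Polishing the best clusters or comparing halves cannot recover it. This is why a claim about global preference needs competitors from replica exchange before refinement.

Here the map confines every pose to within 2 Å, which is inside the capture range. The perturbations cover the permitted region, so p is large for the basins that matter and the miss probability is negligible. A distant minimum can never be selected.

The ordinary local test therefore applies. Refine perturbations and crystal references identically, subtract the separated partners' energy from each complex, and check that the lowest values lie nearest the crystal pose. Their plots support using the score for this local task.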